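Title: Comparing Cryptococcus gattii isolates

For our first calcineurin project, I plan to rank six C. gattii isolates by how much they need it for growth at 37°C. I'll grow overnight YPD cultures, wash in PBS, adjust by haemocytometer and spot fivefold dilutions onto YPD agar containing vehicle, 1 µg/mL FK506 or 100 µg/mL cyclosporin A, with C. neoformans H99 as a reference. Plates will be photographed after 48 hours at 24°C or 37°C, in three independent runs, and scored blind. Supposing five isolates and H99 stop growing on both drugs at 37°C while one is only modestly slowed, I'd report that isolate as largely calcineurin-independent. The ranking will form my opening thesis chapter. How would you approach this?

Spot dilutions should show clearly which isolates tolerate these drugs at 37°C. The vehicle plates account for ordinary differences in heat tolerance, the 24°C plates reveal general toxicity, and H99 confirms that the drugs are active. The doses are conventional, and 48 hours should be adequate if the vehicle controls have grown well.

The difficulty is moving from drug tolerance to calcineurin independence. The assay works in H99 because these doses inhibit calcineurin enough to resemble deleting it. That requires the drugs to enter the cell, stay there and find enough FKBP12 or cyclophilin A to form inhibitory complexes. C. gattii comprises deeply diverged lineages, and sensitivity in H99 or the other five isolates cannot establish that this happens in your outlier.

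Using both drugs makes a defect in a single binding protein an unlikely explanation, since they use different partners. However, both are large, hydrophobic molecules, so reduced entry or greater efflux could weaken them together. More abundant calcineurin, or a change in the surface both complexes contact, could do likewise. The isolate might then need calcineurin just as much as the others while retaining enough activity to grow. Modest slowing fits partial inhibition as well as it fits partial dependence. Higher doses would not settle this, because solubility and off-target effects would intrude.

I would run the screen as planned, but describe the ranking as sensitivity to calcineurin inhibitors. Before calling the outlier independent, delete CNA1 in it and in one sensitive isolate, with complemented controls, recovering the transformants at 24°C and then testing them at 37°C. Good growth of the outlier's deletion mutant would support your claim, whereas failure would point to incomplete drug inhibition. I am fairly confident that the plates alone risk mislabelling this isolate, and I think incomplete inhibition is the likelier explanation.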